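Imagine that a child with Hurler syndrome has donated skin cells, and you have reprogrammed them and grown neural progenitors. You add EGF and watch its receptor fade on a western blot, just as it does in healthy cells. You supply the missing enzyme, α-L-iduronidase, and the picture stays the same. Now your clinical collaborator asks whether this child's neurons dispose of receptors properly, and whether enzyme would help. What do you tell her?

Tell her you haven't tested that yet. In storage disease, a defect can appear only in neurons, affect only certain receptors, and still respond to enzyme. The evidence is narrow, so check your own model.

Differentiate the cells. Beside EGFR, track CAR, the coxsackievirus and adenovirus receptor, which enters through lipid rafts when bound by canine adenovirus type 2 fiber knob protein. Calculate the fraction of each receptor remaining, normalized to actin, in healthy, patient and treated neurons. If CAR alone lingers and enzyme restores its loss, your first experiment missed both defect and rescue.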